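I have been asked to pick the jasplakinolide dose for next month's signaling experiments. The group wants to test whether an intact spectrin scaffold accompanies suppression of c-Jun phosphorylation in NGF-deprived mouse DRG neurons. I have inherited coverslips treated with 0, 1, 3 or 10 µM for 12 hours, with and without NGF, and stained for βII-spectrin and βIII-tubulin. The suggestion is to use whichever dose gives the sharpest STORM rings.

The signaling argument will assume a scaffold along the whole axon, and sharp rings cannot establish that. Deprivation scrambles spectrin without removing it, but 10 µM jasplakinolide can leave bare stretches among mostly well-ordered ones. Ranking by sharpness could make me recommend a dose that itself damages the scaffold.

I will pick single distal axons from tubulin images, checking the region in healthy controls because proximal periodicity may be poor anyway. Each axon then gets two scores. Occupancy is the share of its tubulin centerline that overlaps above-background spectrin in aligned widefield images. Amplitude is the 190 nm peak minus the 95 nm trough of its mean STORM autocorrelation, using 10 nm bins and 1,900 nm segments. I will calculate that both with and without the empty segments.

I want the lowest dose that keeps both scores near healthy values. Although 1 µM can block c-Jun phosphorylation, whether it avoids gaps is unestablished, so I must check the NGF-fed series too. If no dose passes, we cannot describe the scaffold as intact.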